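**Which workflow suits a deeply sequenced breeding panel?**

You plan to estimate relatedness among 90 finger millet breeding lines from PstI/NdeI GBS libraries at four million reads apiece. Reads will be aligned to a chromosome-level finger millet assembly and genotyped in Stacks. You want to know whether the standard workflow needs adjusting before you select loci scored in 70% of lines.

**Check where your loci are defined.** Shared tags can go missing when cstacks merges loci into a de novo catalog. Some finger millet libraries made with these enzymes suffer this beyond roughly one million reads. A home-made tag reference can also obscure SNPs if it contains near copies of the same tag. Such projects should merge pooled, sample-labelled consensus sequences with ustacks -m 1, apply the presence filter, and collapse tags of at least 98% identity.

**Neither problem applies to this workflow.** Your loci are defined by their positions on a genome assembly. You never run cstacks or align reads to a collection of tags, so the digest and depth give you no reason to add those steps.

**Use the ordinary procedure.** Align the cleaned reads, sort the alignments, and exclude ambiguously placed reads, as you normally would in an allotetraploid. Run gstacks, followed by populations with your 70% threshold and usual genotype filters. Calculate relatedness from the resulting SNPs.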